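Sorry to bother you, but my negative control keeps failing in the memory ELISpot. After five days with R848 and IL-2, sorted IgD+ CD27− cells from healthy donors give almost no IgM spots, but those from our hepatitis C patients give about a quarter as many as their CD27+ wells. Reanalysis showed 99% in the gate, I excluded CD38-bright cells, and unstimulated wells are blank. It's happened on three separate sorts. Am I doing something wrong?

Your technique sounds fine. Most likely, the patients' IgD+ CD27− gate contains IgM memory cells. Chronic hepatitis C expands antigen-experienced IgM+ B cells, including CD21-low cells and some with little or no CD27, so a 99% pure sort needn't be naïve. The gate is usually fairly clean in healthy donors, but how much memory it admits in disease is unsettled, so confirm this in your patients. A 1% contamination is unlikely to give a quarter of the CD27+ response, and blank unstimulated wells argue against plasmablast carryover.

On the next sort, add CD21, CD11c and, if possible, CD45RB (clone MEM-55), which picks up CD27− memory cells. Split the gate into CD21+ CD11c− CD45RB− naïve cells and everything else, and culture both alongside your original gate and the CD27+ cells. If the spots follow the remainder, you have your explanation and a cleaner control. I wouldn't rely on CD21 alone, since CD21-low cells can respond poorly to stimulation and may not be the ones secreting.

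The next possibility is that CD27-dim memory cells are falling below your cutoff, which reanalysis with the same stain would miss. Look in your existing files for a CD27 shoulder in patients. A brighter fluorochrome such as PE, a fluorescence-minus-one control and a gap between gates should fix that.

If stringently sorted naïve cells still make spots, they may have been primed by chronic infection to respond to R848. Tighter gates can still admit memory cells, so sequence heavy chains from freshly sorted cells in both groups and from the responding cultures before concluding that. Substantially mutated sequences point to memory, while diverse, unmutated ones favour naïve cells, and one or two mutations are inconclusive. Count viable cells on day five and plate equal numbers in two or three dilutions, so that differences in survival don't distort the comparison.

Meanwhile, use healthy naïve cells and unstimulated wells as your negative controls, and keep the three sorts as data, labelled IgD+ CD27−. Check the patients' cryoglobulin and rheumatoid factor results too, because these IgM expansions are most marked in mixed cryoglobulinaemia.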